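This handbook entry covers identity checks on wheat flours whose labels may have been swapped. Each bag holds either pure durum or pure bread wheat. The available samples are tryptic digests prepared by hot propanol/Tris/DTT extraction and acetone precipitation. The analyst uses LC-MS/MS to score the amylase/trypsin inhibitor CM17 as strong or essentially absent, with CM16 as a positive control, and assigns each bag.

Use the existing digests. Extraction becomes a concern when inhibitor totals are wanted, because this preparation tends to recover less 0.19, 0.53 and WASI (the amylase/subtilisin inhibitor) than ammonium bicarbonate, despite good overall protein yield. This check uses only CM16 and CM17, which are recovered similarly either way.

1. Include replicate known durum and bread wheat flours prepared identically. Recovery findings are not uniform across laboratories, and these references verify that the markers work in your hands.
2. Inspect the chosen peptides for specificity. CM16 and CM17 are closely related, and a shared peptide would make durum resemble bread wheat.
3. Inject a blank between samples, because carryover could produce a false CM17 peak.
4. Require a clear CM16 signal. Both wheats contain it, so its absence suggests a failed preparation or injection.
5. Assign bread wheat when CM17 is strong, and durum when it matches the durum reference, since durum contains little or none.
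6. Record the identity alone, because two markers do not measure total inhibitor content.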